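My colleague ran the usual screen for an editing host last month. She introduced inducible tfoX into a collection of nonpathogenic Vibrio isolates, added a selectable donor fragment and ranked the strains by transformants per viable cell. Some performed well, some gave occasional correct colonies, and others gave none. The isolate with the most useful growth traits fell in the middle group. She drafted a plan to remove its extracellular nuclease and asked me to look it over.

Only one of the two competence regulators was supplied. Those occasional correct colonies show working machinery, which may be short of QstR. Before deleting the nuclease, she should express tfoX and qstR from one inducible operon and compare it with tfoX alone and empty vector, using equal donor DNA. This plasmid swap can lift a weak strain around a hundredfold and change her ranking, although the evidence is narrow and her own replicates must confirm it. Her best strains will probably gain little, and her negative strains may stay negative.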